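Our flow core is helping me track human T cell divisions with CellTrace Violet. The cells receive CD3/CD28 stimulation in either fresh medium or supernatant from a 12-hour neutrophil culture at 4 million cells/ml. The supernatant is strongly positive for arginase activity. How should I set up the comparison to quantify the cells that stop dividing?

Most people would first gate for a larger undivided peak, but expect more division here. Neutrophils shed a small stimulant in minutes, and arginase overtakes it only after roughly 48 to 72 hours of conditioning, even when assayed activity is high earlier.

Add 30-minute, 24-hour, 48-hour and 72-hour supernatants, each made with and without 1 mM nor-NOHA throughout. Compare full division profiles against donor-matched activated controls, reading the gap between paired arms as arginase's contribution. This also checks the crossover time, for which evidence is still thin.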